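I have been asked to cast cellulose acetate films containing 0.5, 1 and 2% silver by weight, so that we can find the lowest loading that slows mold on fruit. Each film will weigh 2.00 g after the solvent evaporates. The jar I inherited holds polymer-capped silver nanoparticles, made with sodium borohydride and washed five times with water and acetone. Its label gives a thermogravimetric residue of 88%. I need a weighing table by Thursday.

The films need 10, 20 and 40 mg of silver. I could divide each by 0.88, but that assumes the residue is all metal. Borohydride leaves sodium borate, and acetone can bring it down with the particles at every wash. Heating dehydrates the salt without removing it, so 88% is just a ceiling.

Every film could end up short by something like a sixth, and I would report the wrong effective loading. There is little evidence on how much batches vary, so I have to measure this jar.

1. I will book the silver assay first, since the table depends on it. I will digest a weighed portion in nitric acid and obtain the silver fraction, f, by atomic absorption.

2. Meanwhile, I will collect a diffraction pattern with copper radiation over about 5 to 90° 2θ. Reflections below the first silver peak, near 38°, could reveal tincalconite, a hydrated sodium borate.

3. I will fit every crystalline phase by Rietveld refinement. With silver and tincalconite weight fractions S and T, my provisional silver fraction is 0.88 × S / (S + 0.69T), where 0.69 is the share of the salt left after dehydration. It stays provisional because the fit misses amorphous borate and X-ray absorption can understate silver.

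4. I will compare f with 0.88. A match supports reading the label as silver, while a lower value means requesting boron and sodium analysis. Weight loss below about 200 °C could hint at hydrate water, though its absence would not clear the powder.

5. If salt is present, I will remove it by ultrafiltration in water, dry the powder and remeasure f. A water coagulation bath might leach borate out, but my evaporated films should retain it.

My table will then list 10/f, 20/f and 40/f mg of powder, with cellulose acetate making up each film to 2.00 g.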